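Ten days after a mouse's last dose of a viral-vector cancer vaccine, its T cells may barely react to the tumor self-antigen that the vector carries. By a month, the response can be clear, possibly because rare precursor cells need time to multiply. Harvesting at the early antiviral peak would reject that antigen.

Any endpoint chosen to suit a brisk response can record a gradual one as missing.

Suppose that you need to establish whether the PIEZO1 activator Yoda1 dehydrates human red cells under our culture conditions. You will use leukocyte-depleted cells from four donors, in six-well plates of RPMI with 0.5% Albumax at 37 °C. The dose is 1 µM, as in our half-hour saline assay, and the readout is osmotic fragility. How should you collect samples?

The saline assay offers a ready-made harvest time, as the antiviral peak does. Adopt it, even with an hour or two added, and responsive cells will be scored as unresponsive. The length of the wait is particular to this system: dehydration shows within 30 minutes in saline with 2 mM calcium, but only at about 6 hours in RPMI/Albumax, probably owing to its lower calcium. That figure rests on limited evidence, so bracket it.

1. Sample at 0.5, 3, 6 and 24 hours, each with donor-matched vehicle.
2. As a positive control, give the same dose for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.
3. Subtract the vehicle's half-lysis tonicity from the treated value. A negative difference indicates dehydration.
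4. Expect overlapping curves through about 3 hours in medium, and decide from the 6- and 24-hour samples.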